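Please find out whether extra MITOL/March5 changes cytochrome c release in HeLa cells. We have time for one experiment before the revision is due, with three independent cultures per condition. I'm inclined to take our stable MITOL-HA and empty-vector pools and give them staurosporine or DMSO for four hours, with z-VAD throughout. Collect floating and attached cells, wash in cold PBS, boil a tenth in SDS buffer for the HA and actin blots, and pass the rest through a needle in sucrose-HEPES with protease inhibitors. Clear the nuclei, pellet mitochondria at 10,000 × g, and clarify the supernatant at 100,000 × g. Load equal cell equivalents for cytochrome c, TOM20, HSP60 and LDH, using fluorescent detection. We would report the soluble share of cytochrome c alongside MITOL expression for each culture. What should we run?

With only one experiment, I care most about whether the measurement has room to move. Each cell releases nearly all its cytochrome c once it commits, so the soluble share mostly reflects how many cells have crossed that point. A very short treatment would leave both pools near zero, and a very long one would empty both and hide any delay. Four hours of staurosporine in HeLa is likely to fall between those extremes. I can't guarantee that for our pools, but a time course would multiply the samples waiting on ice for the needle and make their handling less even.

Could I lose the very cells that responded? Collecting the floaters covers that, and z-VAD should keep them from disintegrating and spilling cytochrome c into the medium. It shouldn't prevent release itself, which lies upstream of caspases with this stimulus.

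The needle could mislead me in either direction. Too little shearing would leave cytosol trapped in intact cells, but these mostly leave with the nuclei, and LDH will show uneven recovery. Too much would rupture mitochondria, which would appear as soluble HSP60 or, if only the outer membrane tore, as soluble cytochrome c in the DMSO samples. TOM20 will expose mitochondrial carryover. MITOL might also alter mitochondrial abundance or fragility, but each pool has its own vehicle baseline, and a share calculated from equal cell equivalents allows for different totals. Uneven expression within the pool could dilute an effect, so a null result would speak only for this expression level and time point.

I'll run it as written, with both pools, staurosporine or DMSO for four hours in z-VAD, and three independent cultures per condition, reporting each culture's soluble share beside its MITOL-HA level.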